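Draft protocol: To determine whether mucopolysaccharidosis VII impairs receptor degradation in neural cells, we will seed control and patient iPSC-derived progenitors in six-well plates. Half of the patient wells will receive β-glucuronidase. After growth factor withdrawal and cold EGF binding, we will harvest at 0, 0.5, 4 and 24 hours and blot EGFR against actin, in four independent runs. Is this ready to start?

Comments: The aim is broad, while the measurement covers one cargo at one stage of development. Cells have several ways of bringing material in for disposal, and their handling of it changes as they mature. A fault confined to another pathway or a later stage leaves such a measurement looking normal.

This draft risks both omissions, and would probably report no defect and no benefit. Although support is limited, patient neurons can degrade EGFR normally while failing to degrade the coxsackievirus and adenovirus receptor (CAR), a failure that enzyme reverses. Progenitors degrade both. The difference between the receptors probably reflects CAR's reliance on lipid rafts. Revise the protocol to cover both routes in differentiated cells:

1. Prepare control, patient and enzyme-treated patient neurons, keeping progenitors as a stage comparison.
2. In separate wells, bind EGF or recombinant canine adenovirus type 2 fiber knob, which triggers CAR uptake, at 200 ng/mL for 15 minutes at 4°C. Transfer to ligand-free medium at 37°C.
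3. Keep your EGFR harvests, and collect CAR at 0, 0.5 and 2 hours. Tune doses and times until control neurons show clear loss.
4. Calculate receptor/actin as a percentage of baseline for each receptor. If only one persists, report a cargo-selective endolysosomal defect, and assess rescue on that receptor.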